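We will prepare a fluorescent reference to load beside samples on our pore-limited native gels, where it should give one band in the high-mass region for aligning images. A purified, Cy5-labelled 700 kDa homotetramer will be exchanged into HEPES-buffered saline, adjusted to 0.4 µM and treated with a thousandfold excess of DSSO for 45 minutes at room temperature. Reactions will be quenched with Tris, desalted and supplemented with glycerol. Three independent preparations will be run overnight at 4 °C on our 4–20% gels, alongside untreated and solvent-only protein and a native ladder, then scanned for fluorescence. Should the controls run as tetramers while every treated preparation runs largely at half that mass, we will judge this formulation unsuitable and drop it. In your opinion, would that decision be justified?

The decision concerns whether this formulation gives a single high-mass band on these gels, so the useful test is whether anything could make a suitable preparation appear unsuitable.

One possibility is altered charge. DSSO consumes lysine amino groups, making the protein more negative and potentially faster in a native gel. On a gradient run towards the pore limit, however, position depends mainly on size, so charge alone is unlikely to halve the apparent mass. Crosslinking could also compact the particle, although such a large shift would be surprising. Alternatively, extensive lysine modification could weaken a subunit interface and release dimers before they become linked. The gel would not establish which mechanism applied, but each leaves the band in the wrong place.

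Damage from handling or solvent is addressed by the untreated and solvent-only controls, which would still run as tetramers. Those lanes also show that the labelled protein survives overnight electrophoresis, and they provide a direct comparison that does not depend on the accuracy of the ladder. DSSO is designed to cleave during tandem mass spectrometry and should remain intact under these conditions. HEPES does not compete for the reagent, and Tris is added only at the quench.

A thousandfold excess sounds severe, but it amounts to 0.4 mM, roughly comparable to the lysine concentration if the protein has a typical composition. A different ratio or crosslinker might perform better, yet that possibility does not rescue the formulation tested. Fluorescence could misrepresent the proportions of the species, but the fluorescent pattern is exactly what image alignment would use. Three concordant preparations also make an isolated mishap unlikely.

Dropping this formulation would therefore be justified, with high confidence, and the plan should go ahead unchanged. The risk of discarding a useful reference is small, because it would have failed repeatedly under its intended conditions of use. That judgement holds without proving that the tetramer actually split into dimers.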